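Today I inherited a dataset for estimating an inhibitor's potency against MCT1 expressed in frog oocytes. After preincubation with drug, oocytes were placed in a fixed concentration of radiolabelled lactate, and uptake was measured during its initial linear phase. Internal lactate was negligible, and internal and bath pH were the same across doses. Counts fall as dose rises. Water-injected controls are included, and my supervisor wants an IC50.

I would hesitate if these were lactate outputs from glycolysing cells, where build-up can offset inhibition and acidification can suppress production. That behaviour varies between labs and lines, and needs checking against permeability and intracellular pH.

Here, though, initial uptake was measured under an imposed, matched gradient, so it already reports transporter activity. I'll subtract the water-injected background, normalize to vehicle and fit the usual dose–response curve. Then I'll report the IC50 for transport with its confidence interval, the lactate concentration and the bath pH.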